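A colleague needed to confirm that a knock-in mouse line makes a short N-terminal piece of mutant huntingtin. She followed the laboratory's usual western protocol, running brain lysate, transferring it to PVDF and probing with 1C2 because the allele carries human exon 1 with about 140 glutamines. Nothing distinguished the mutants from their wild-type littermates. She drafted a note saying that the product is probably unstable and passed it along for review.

Repeat the blot with mEM48 on nitrocellulose before claiming instability. This antibody reveals the soluble exon 1-sized species and its aggregates at knock-in levels, where 1C2 may fail despite the long repeat. PVDF may also have lost the fragment. Include a repeat-matched exon 1 control, and expect roughly 50 kDa on a Tris-glycine gradient, even if the allele encodes something longer, or about 100 kDa on Tris-acetate. Not every laboratory finds the same, so compare the old and new conditions on your lysates, accepting only a band that wild type lacks.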